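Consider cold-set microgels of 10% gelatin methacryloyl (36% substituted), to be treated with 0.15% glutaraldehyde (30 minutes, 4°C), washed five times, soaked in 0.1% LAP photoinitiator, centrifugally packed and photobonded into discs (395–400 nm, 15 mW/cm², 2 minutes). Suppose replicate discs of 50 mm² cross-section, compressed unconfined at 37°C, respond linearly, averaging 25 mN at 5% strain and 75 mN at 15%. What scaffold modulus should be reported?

The obvious reading is the slope of stress against strain. Over 50 mm², 25 mN gives 0.50 kPa and 75 mN gives 1.50 kPa. The modulus is therefore 1.00 kPa divided by 0.10, or 10 kPa, and the line passes through the origin.

Could the glutaraldehyde have prevented the microgels from photobonding, so that this figure describes only a loose packing? It would have to consume the methacryloyl groups or stop them meeting across particle contacts. Glutaraldehyde reacts mainly with free lysine amines, of which roughly two thirds remain at 36% substitution. LAP drives radical polymerisation of the methacryloyl double bonds, which this brief, cold treatment leaves essentially intact, and five washes remove the free aldehyde beforehand. Fixation restricts chain movement somewhat, but the particles are still about 90% water and are pressed together by centrifugation.

The mechanical behaviour agrees. At 37°C the cold-set gelatin junctions have melted, and unbonded particles would tend to slump or rearrange without walls to contain them. These discs instead carry a proportionally rising load to 15% strain. Any effect of the pretreatment on particle or junction stiffness is part of the material as made, and is already included in the measured forces.

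The straightforward calculation holds: report an unconfined compressive modulus of 10 kPa at 37°C, measured between 5% and 15% strain.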